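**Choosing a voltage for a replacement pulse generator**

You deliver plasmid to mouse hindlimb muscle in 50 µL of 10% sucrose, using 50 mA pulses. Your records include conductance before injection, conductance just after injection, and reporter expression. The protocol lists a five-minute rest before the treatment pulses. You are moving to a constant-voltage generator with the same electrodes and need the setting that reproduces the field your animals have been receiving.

Dividing 50 mA by the conductance recorded just after injection could give about twice the voltage your animals actually received. The drop caused by sucrose is brief, probably because ions enter and fluid disperses. About 40% is lost in a minute, and by five minutes conductance is back at baseline. It may even be higher, although the evidence for that is weaker. Your rest period has probably been canceling the field gain.

1. Look for saved voltage traces from the treatment pulses. Their plateau voltage is the setting that matches your old protocol.
2. If there are none, measure baseline conductance in uninjected muscle with the old stimulator and your usual electrodes and pulses. Do not substitute saline-injected muscle, because saline raises conductance.
3. Arm the stimulator before injecting, with about twice the baseline voltage available. Arrange the electrodes to need little movement, ideally on the injection needle.
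4. Inject and center the electrodes in the bolus. In separate muscles, pulse immediately, at one minute and at five minutes. Record delay, voltage and delivered current, and measure expression later.
5. Calculate G_pulse = I/V and estimate the relative field as G_baseline/G_pulse. This is approximate because electrode interfaces contribute to the reading. If immediate pulses show no conductance drop, assume no gain and check timing, placement and leakage.
6. To match the old field, set V = I/G_pulse using 50 mA and the five-minute conductance. Milliamperes divided by millisiemens gives volts. The zero-delay conductance instead gives the voltage for the stronger field that immediate pulsing provides.
7. Confirm expression on the new generator, keeping the delay identical across animals. At constant voltage, recovery mainly increases the current drawn.

For any new series on the constant-current unit, pulse immediately, since even a minute's pause can roughly halve expression. If a pause is unavoidable, choose the current from the conductance measured at that delay.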